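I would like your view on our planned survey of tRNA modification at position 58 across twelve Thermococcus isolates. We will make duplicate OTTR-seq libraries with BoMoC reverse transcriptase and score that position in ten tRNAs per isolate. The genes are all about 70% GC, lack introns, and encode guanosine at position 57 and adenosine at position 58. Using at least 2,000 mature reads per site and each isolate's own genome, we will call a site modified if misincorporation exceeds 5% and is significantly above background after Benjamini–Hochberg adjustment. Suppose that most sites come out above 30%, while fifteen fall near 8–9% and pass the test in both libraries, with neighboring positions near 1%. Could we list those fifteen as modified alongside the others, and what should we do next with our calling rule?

What would produce mismatches at this position? I would expect 1-methyladenosine, which disrupts base pairing and which BoMoC can read through while misincorporating. Still, 8–9% is well below the other sites, so the alternatives deserve a look.

Could it be noise? At the minimum depth, 8% of 2,000 is 160 mismatched reads, against 20 for a 1% background. The sites also pass the adjusted test in both libraries, so I can dismiss chance.

Could these structured, GC-rich RNAs simply be copied badly? I would then expect errors at neighboring positions too, but those sit near 1%, and GC content is similar throughout the set.

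Could the signal belong to position 57? Archaea can carry 1-methylinosine there, but it is made from adenosine, and all these genes encode guanosine. The quiet neighbors also argue against a smeared alignment.

Might the reference or the RNA population mislead me? Each isolate's own genome removes strain differences, there are no introns to misalign, and using mature reads addresses dilution by precursors. Reads exchanged among these genes cannot create a mismatch from sequence alone, since all encode A58. Borrowing signal from a heavily modified relative is conceivable, but it would require substantial misassignment despite distinguishing bases elsewhere in the tRNA, and nothing here points to that.

Does the lower rate undermine the call itself? I do not think so. Misincorporation depends on both the fraction modified and how the enzyme responds in that sequence context. These sites could be partly modified or could report modification less efficiently, and either way they are modified. For the same reason, I would not read 8–9% as the percentage of molecules carrying the mark.

So what would I do? I would list all fifteen as modified alongside the others, with their measured misincorporation rates, and continue the survey with the calling rule unchanged. I am highly confident in those calls, with 1-methyladenosine the likely, though inferred, identity.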